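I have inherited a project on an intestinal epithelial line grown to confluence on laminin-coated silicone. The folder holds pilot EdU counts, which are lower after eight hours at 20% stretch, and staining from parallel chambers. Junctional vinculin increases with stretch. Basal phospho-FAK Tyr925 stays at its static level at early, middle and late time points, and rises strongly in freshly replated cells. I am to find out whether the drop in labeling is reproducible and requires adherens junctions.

My first question is what else the membrane stimulates. When stretch activates focal adhesion kinase (FAK) at matrix contacts, the resulting push toward proliferation can conceal a junctional brake. In that case, the whole comparison needs to run under FAK inhibition, and scarce focal adhesions would be no reason to skip it.

Here, though, FAK phosphorylation has been measured and stays flat throughout stretch. The replated cells show that the stain can detect an increase, and the vinculin response indicates that strain reaches the sheet. There is no induced FAK signal to remove, so I will use the ordinary comparison without an inhibitor.

1. I will prepare untreated, control knockdown and α-catenin knockdown cells, and confirm depletion by immunoblot.
2. I will seed paired chambers at confluent density and grow them for about 40 hours in medium with normal calcium.
3. One chamber of each pair will stay static while its partner is held at 20% uniaxial stretch for six hours.
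4. Both will then receive 10 µM EdU for two hours, with the stretched chamber still extended.
5. I will fix the cells, detect EdU, counterstain the nuclei and score coded images, checking that the sheets stayed attached.
6. For each pair, I will calculate R as the stretched EdU-positive fraction divided by the static fraction. I will compare log R among groups across at least four independent experiments.

If R is below one in both controls and approaches one after α-catenin depletion, I will report junction-dependent inhibition. If it stays equally low despite good depletion, I will have no support for that dependence. Neither outcome measures junctional force directly.

Reports from other laboratories are mixed, and loaded junctions encourage division in some epithelia. I will therefore let my own repeats establish the direction before I write it up.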